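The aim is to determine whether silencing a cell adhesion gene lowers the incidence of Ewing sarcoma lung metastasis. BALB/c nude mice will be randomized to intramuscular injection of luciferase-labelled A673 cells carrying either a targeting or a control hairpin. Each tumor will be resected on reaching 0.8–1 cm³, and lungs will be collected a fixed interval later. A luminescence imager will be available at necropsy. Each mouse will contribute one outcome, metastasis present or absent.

**Primary endpoint.** A blinded reader will score hematoxylin and eosin sections from every lung, regardless of signal or appearance. After intramuscular A673 growth in BALB/c nudes, about half of untreated mice carry microscopic metastases that both imaging and inspection miss. The larger, glowing lesions of athymic nudes are therefore no guide for this host. Scoring by light could leave both arms looking clear even if silencing works. The miss rate of sectioning is itself uncertain, so both arms will be cut at identical spacing.

**Pilot.** Results are not uniform across laboratories, so we will compare the readouts before full enrollment. We will verify luminescence in both cell populations, image the excised lungs of about ten control mice, and then fix and section them all. Three rules will apply.

1. Metastases in lungs without signal will confirm histology as the endpoint. Those lesions will be stained for luciferase, and loss of the label will require relabelling before any return to imaging.
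2. Agreement between readouts, with several positive lungs, will permit imaging instead. Dark lungs from both arms will then be spot-checked, because silencing could shrink lesions out of the camera's view.
3. Uniformly negative sections, or negative sections from a luminous lung, will prompt further cutting. If neither readout ever turns positive, the model will be reviewed.

**Sample size.** Let a be our histological incidence in controls, b the incidence to be detected after silencing, and m their average. For 80% power at two-sided 5% significance, the approximate number per arm is

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Planning values of 0.50 and 0.20 give about 39, to be recalculated after the pilot.

**Comparison.** We will fix the endpoint before the main cohort starts, compare the proportions by a chi-squared test, and report their difference with a 95% confidence interval.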